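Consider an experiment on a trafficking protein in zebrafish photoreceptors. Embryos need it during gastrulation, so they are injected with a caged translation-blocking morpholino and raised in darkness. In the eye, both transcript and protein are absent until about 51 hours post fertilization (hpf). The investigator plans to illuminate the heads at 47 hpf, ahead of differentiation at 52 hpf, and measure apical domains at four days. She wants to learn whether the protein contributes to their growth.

The schedule follows from how much protein the cells hold when they need it. Let P be that amount, s its synthesis rate and k its decay constant, so that dP/dt = s − kP.

Suppose light is given at time u, and release and binding take a further time d. If the block is complete, synthesis then stops, leaving

P(t) = P₀ × exp[−k(t − u − d)],

where P₀ is the amount present when the block takes hold. For a starting pool above the functional threshold H to fall to that threshold by event onset T, we need

u ≤ T − d − ln(P₀/H)/k.

The last term explains why late illumination can fail. For polarity proteins already stocked in the retina, the total lead can approach a day, making about 30 hpf a sensible, though uncertain, starting point.

Here, however, the eye contains neither transcript nor protein before 51 hpf. P₀ is effectively zero, so there is nothing to wait for, and the condition becomes simply that the morpholino be free when the message appears. Illumination at 47 hpf leaves four hours for that. She can proceed as planned.

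1. Pair the morpholino with its photocleavable sense strand at about 1:1 before injection.
2. Set the light dose by confirming that activation at 5 hpf matches the conventional knockdown.
3. Illuminate the experimental group at 47 hpf.
4. Hold injected siblings in darkness until fixation, since the cage may leak over several days.
5. Stain at differentiation onset and at four days to verify that the protein appears in controls and stays suppressed after illumination.
6. Inspect layering and count differentiated photoreceptors.
7. Compute the apical fraction as a/b, where a runs from the outer limiting membrane to the inner segment tip and b runs from the outer plexiform layer to that tip.

With suppression confirmed, she can interpret the comparison with controls in the ordinary way.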